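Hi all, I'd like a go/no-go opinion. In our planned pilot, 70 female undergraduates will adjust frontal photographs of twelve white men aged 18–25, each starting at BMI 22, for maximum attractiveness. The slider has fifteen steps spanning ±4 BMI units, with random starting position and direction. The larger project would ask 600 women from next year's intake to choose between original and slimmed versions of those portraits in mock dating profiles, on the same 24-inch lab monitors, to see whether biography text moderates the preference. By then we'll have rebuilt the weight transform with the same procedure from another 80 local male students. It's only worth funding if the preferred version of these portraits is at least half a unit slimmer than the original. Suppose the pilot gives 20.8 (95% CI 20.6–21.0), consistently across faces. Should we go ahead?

The slider records where a woman stops, so we should ask whether she could stop at 20.8 without preferring a slimmer face. Anchoring on the first image or habitually moving one way could shift a setting, but starting position and direction are random. A liking for the middle of the range would pull toward 22 and shrink the effect. The steps are about 0.57 units apart, which is fine for a mean over many settings, and 20.8 is far from the lower limit of 18.

Could she be responding to something that travels with the transform, such as a sharper jaw? Certainly, and that would matter if we were claiming an ideal body BMI for men. But we only need these portraits to be preferred when slimmed by this procedure, and the jaw is part of that manipulation. Likewise, twelve young white men limit generalization, but they are the very faces we will reuse, and the consistency across them rules out one or two driving the mean.

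Then we should consider what changes between the studies. Next year's women come from essentially the same population and will use the same monitors. The rebuilt transform will differ somewhat through sampling, but 80 men from the same local pool, processed the same way, should give a similar change in shape per BMI unit. Our estimate is 1.2 units slimmer, and even the cautious end of the interval is 1.0, twice the funding threshold. Nothing here suggests a change large enough to halve it.

Finally, choosing between profiles differs from moving a slider, but a version near the preferred setting should still tend to beat the original. Biography text might weaken that preference, and finding out is the purpose of the larger project.

With that pilot result, it's a go. We can be quite confident that the half-unit criterion is met.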